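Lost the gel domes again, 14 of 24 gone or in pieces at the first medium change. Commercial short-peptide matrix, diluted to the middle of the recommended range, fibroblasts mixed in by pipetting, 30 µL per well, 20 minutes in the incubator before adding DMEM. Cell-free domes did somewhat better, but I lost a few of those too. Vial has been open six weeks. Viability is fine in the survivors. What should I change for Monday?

My best bet is that the domes are too soft and only partly set. Most short-peptide matrices gel with salts or a pH change, so 20 minutes of warmth before the DMEM may do little. For Monday, go to the top of the recommended range, counting the cell suspension in the dilution. Unless the supplier requires that wait, cut it to about five minutes, then run warm DMEM slowly down the wall until the domes are covered.

Mixing probably explains the extra losses with cells, since carried-over medium starts gelation and pipetting then breaks the new network. If the protocol allows, wash and resuspend the cells in sterile 10% sucrose. Mix enough for about six domes at a time, using three to five slow strokes with a wide-bore tip, and dispense immediately. If your peptide stock is acidic, add medium promptly and keep any prescribed early changes.

The medium change itself can finish off a soft dome. Skip the aspirator and exchange half by hand with a P200 against the wall, leaving the gel submerged. Cast on dry, tissue-culture-treated plastic for better grip.

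The vial is my last suspect if it was stored properly. If the stock is uneven, vortex or sonicate it as directed and spin out the bubbles before adding cells.

Before Monday, try four cell-free domes each of your current method, the higher concentration, earlier medium, and both changes together. Add a fresh vial as a fifth group if you have one. Look before and after changing the medium. Domes that have already slumped or dissolved never set properly, intact floaters mean poor adhesion, and pieces appearing only afterwards point to handling.

If they still fail, cast 50 µL layers in a 96-well plate or use culture inserts, where the walls support the gel. I'd set up a few of those on Monday anyway, so you get usable cultures either way.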